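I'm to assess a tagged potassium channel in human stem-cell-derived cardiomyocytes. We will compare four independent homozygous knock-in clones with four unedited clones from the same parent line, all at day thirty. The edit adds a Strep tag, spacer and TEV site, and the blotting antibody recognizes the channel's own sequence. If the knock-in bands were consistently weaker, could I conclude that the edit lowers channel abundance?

A quirk of one clone would be the first objection, but agreement among four independent clones would answer it. What they would all share is a target that differs physically from the control's. When the thing measured has itself been changed, reproducibility can't distinguish having less of it from seeing it less well.

I know that a small tag on the receptor GluA2 smears its band and creates a significant deficit where abundance is normal. With the cause unknown and evidence from just that protein, I can only suspect the same of my channel. But if it applied, I'd invent an expression defect and perhaps discard four good clones. Untreated lysates would justify saying only that blot signal was reduced.

To speak about abundance, I need to compare the channels without the tag. I'll extract all eight clones in a buffer that spares TEV, avoiding SDS, heat and cysteine-alkylating inhibitors, then incubate each with and without the protease. After verifying full cleavage and an unchanged control signal, I'll compare genotypes on the same blot and cross-check by immunostaining. Recovery to a ratio near one would indicate an artifact, and I'll claim a likely reduction only if the cleaved samples stay low.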